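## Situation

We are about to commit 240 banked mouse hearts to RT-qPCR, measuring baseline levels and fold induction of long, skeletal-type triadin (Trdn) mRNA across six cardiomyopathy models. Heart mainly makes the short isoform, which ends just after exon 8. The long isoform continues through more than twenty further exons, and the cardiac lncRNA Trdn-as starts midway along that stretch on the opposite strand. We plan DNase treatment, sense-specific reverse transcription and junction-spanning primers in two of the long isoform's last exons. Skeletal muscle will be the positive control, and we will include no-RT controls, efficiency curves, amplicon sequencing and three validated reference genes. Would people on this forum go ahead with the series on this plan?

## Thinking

I need to know whether anything besides long Trdn could give this product in heart. The antisense RNA is the obvious candidate, but it starts midway along the extension and runs back toward exon 8, away from my primers. Sense-specific reverse transcription protects me further. Genomic DNA is covered by DNase, junction primers and no-RT controls, and validated references should handle differences in input.

What else separates heart from my positive control? Making Trdn-as means that heart has an active promoter in the middle of the gene. I know that many mammalian promoters fire in both directions. Divergent transcription here would run in the Trdn sense direction, straight toward the last exons. Such transcripts usually decay quickly, but this one could pick up existing splice sites and a polyadenylation signal, becoming a stable RNA that lacks the front half of triadin.

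Would my controls expose it? It would be the right strand, depend on reverse transcription, amplify efficiently and have exactly the expected amplicon sequence. Skeletal muscle would only show that the assay detects the real message. Every check would pass.

I don't know that this RNA exists. But long Trdn is scarce in heart, so even a little could dominate the baseline. If cardiomyopathy changes that promoter's activity, my fold inductions would be distorted too, perhaps differently in each model. That is a credible enough risk to settle before using 240 hearts.

A product spanning exon 8 into the first long-specific exons could not come from that internal start. It lies where antisense transcription may overlap, but my strand-specific, junction-based design addresses that. It would not prove that the message reaches the end, so comparing both positions is informative.

I'll hold the series and run both assays, calibrated against skeletal muscle, on a few control hearts and a few from each model. If they agree, I'll proceed as planned. If the last exons are in excess or induce differently, the exon 8 junction becomes my primary readout.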